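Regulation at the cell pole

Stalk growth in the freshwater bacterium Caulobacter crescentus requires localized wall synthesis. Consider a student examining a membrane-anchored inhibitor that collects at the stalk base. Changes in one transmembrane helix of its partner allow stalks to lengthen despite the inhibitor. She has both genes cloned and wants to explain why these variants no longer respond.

Most people would first compare the complete proteins by two-hybrid assay, taking equal colour to mean equal binding. Yet colour can persist when recruitment has failed. Before proposing an overactive partner, introduce each change at the native locus and count independently marked stalk bases containing fluorescent inhibitor, confirming comparable amounts of intact fusion. Then repeat the interaction test using only a stable inhibitor segment that localizes by itself, if one exists. Unoccupied bases and weaker segment binding favour lost recruitment. Support comes from septal work, so verify polar targeting in wild-type cells first.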